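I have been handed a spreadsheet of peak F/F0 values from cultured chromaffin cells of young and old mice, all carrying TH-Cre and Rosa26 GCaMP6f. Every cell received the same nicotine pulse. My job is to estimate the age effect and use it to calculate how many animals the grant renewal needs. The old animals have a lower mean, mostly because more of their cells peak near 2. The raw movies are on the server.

F/F0 cancels expression only when resting indicator fluorescence, G, greatly exceeds autofluorescence, A. A true fold change R should appear as 1 + (R − 1) × G/(G + A). TH-Cre can label unevenly even at Rosa26, and barely fluorescent cells can give ratios roughly sevenfold smaller. I could end up powering a study to detect a labeling difference.

First I will plot peak ratio against background-subtracted baseline at matched settings, mouse by mouse. If the small responders are dim, noisy and bleaching, with normal time to peak and half-width, I will suspect expression. Bright ones would suggest high resting calcium, while similar baselines or altered kinetics would send me toward physiology.

The mechanism is untested and the evidence thin, so I want GFP and tyrosine hydroxylase staining, plus reporter-negative cells to estimate A.

If dimness accounts for the split, I will tabulate counts, amplitudes and kinetics by brightness group, then take the effect and variance from per-mouse means of comparably bright cells. I will also propose checking Sox10-Cre in several animals for more uniform labeling.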